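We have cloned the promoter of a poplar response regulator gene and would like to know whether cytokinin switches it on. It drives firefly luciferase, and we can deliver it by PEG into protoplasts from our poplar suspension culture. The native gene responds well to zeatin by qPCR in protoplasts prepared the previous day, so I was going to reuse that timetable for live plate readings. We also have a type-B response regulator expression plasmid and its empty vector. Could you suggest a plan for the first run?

Plan on adding luciferin about 6 hours after transfection and hormone an hour after that. Your qPCR timetable could make a working promoter look inactive.

The reason is that the plasmid produces luciferase before you add any zeatin. By the next day, that stock of enzyme probably dwarfs what the hormone adds, even while the native gene responds normally. Your fold change equals 1 + (induced signal/background), so a large background drives it toward one, and normalizing to starting counts cannot help.

The six-hour figure comes from one Arabidopsis suspension culture and the mechanism is inferred, so your first run should also check the timing in poplar.

1. Transfect early in the morning. Prepare reporter plus empty vector, and reporter plus the type-B regulator as a positive control. Match total DNA, because added plasmid reduces reporter output.
2. After washing, keep the cells near 25°C. Set aside portions for rests of 4, 6 and 8 hours and overnight.
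3. As each rest ends, distribute that portion into at least four hormone wells and four solvent wells. Bring D-luciferin to 200 µM.
4. Take readings at 5-minute intervals for one hour, and make sure the two sets of wells match.
5. Add trans-zeatin to 1 µM, or solvent, and carry straight on reading for up to 10 hours. A quick response may crest within a couple of hours.
6. Integrate the traces over equal periods after dosing. Calculate both the hormone-to-solvent ratio of areas and their difference, since the regulator may lift the background as well as the response.
7. Keep the rest that gives the widest gap between hormone and solvent relative to well-to-well scatter, even if it is dimmer. A weak responder may need 8 hours.

If later plates glow strongly but barely respond, try a shorter rest first, and run your qPCR on the same batch to confirm that the cells sensed the hormone.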